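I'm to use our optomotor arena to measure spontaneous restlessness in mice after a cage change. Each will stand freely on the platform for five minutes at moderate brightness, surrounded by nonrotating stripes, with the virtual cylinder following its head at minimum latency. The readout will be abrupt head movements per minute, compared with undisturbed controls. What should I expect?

Every event I count also alters the subject's surroundings. Where that alteration can elicit another event, one spontaneous act may grow into a train of provoked ones.

Even without rotation, these stripes will expand on one side whenever the cylinder shifts. Quick shifts can startle mice, probably as looming objects do, and each startle shifts it again. So I may see bursts and inflated counts. If the cage change makes mice more reactive, the rig could exaggerate the group difference, and I'd wrongly call it all spontaneous. I can't predict by how much.

I'll fix the center if constant spatial frequency proves unnecessary. Otherwise I'll give up minimum latency and recenter slowly, beginning with a 0.7-second position average and counting movements from unfiltered data. Using live pilot mice from both conditions, I'll stretch that window until the logs show no back-and-forth between shifts and jerks, then apply it to both groups.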